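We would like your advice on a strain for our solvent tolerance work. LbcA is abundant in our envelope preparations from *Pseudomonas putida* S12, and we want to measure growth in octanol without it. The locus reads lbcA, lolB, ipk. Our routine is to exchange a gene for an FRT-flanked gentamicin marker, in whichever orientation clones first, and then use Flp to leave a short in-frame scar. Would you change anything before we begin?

I would fix the orientation and drop the Flp step. Both genes after lbcA are essential, and an in-frame scar cannot make up for a lost internal promoter or an unstable transcript. At this locus in *P. aeruginosa*, the design known to be recoverable is aacC1 running with the operon, whereas the reversed cassette and the in-frame deletion appear not to be.

Clone aacC1 so that it reads toward lolB. Check that your cassette includes its promoter and has no terminator after the resistance gene. Choose endpoints that spare lolB's start codon and ribosome-binding site. Keep gentamicin in the counterselection plates to remove revertants, and use PCR to exclude remaining vector or intact lbcA. Then leave the marker where it is, since its promoter may be sustaining lolB and ipk.

That mechanism has not been demonstrated, and applying one strain's precedent to S12 is a judgment. Compare both downstream transcripts with the parent's by RT-qPCR. Because lipoprotein sorting could also affect solvent tolerance, assign an octanol phenotype to lbcA only if adding back that single gene reverses it.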